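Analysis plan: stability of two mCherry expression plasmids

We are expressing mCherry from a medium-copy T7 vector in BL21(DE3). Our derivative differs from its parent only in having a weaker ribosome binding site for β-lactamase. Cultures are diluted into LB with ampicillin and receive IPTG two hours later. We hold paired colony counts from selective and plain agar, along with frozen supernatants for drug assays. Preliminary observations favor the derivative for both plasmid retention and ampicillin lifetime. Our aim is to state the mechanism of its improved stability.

The primary comparison will be the retention gain with and without ampicillin. Our existing cultures cannot establish a mechanism, because making less β-lactamase both preserves the drug and relieves the cell.

We will cross plasmid, ampicillin and IPTG to give eight conditions, with independent replicates. Samples will be taken at induction, at two, four and six hours, and overnight, when both cultures may already be overrun. Retention will equal selective colonies divided by plain colonies. Selective plates will contain 20 µg/mL ampicillin, once we confirm that this kills the host and recovers both constructs fully.

At each time we will calculate gain as derivative retention minus parent retention, with its uncertainty. A clearly smaller gain without ampicillin will support a role for selection. Similar gains will be reported as independent of selection and probably due to reduced marker burden. Burden is our leading hypothesis, although this design cannot prove it.

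As a check, we will measure how long supernatants exceed the host's minimum inhibitory concentration, without extrapolating from half-lives. Drug stability will be reported as a separate finding.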